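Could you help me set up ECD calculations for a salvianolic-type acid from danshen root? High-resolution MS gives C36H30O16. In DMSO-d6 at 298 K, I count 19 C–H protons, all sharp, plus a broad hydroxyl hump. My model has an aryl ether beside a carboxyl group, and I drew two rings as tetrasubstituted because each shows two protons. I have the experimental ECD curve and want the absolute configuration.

Confirm those rings first, because a calculated curve can match even when the connectivity is wrong. In these acids, aromatic and oxymethine signals can broaden into the baseline while the rest stay sharp, so 19 is a lower bound. A hidden aromatic proton would change a ring's substitution, and a hidden oxymethine could cost you a stereocentre.

Your formula leaves 11 hydrogens unassigned, and they need not all be OH or COOH. Add a few microlitres of D2O to the same tube, reacquire, and integrate against a sharp one-proton signal. Look for peaks that appear as the hump vanishes, and count even broad ones.

Carbons can disappear too. If any signals remain missing, record HSQC and HMBC at about 328 K and read carbon shifts from the cross-peaks. These conditions rest on few compounds, so try methanol-d4 or acetone-d6 if broadening persists.

Then reassign the rings and connect them by HMBC, using NOESY across the ether if needed. Start your conformer search and ECD calculations once every coupling has a partner and all 30 hydrogens are accounted for.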